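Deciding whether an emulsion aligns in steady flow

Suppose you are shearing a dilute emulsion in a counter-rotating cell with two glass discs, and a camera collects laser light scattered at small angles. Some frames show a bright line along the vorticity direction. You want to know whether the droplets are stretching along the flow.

Image the empty cell through a complete turn of each disc, keeping your beam position, polarizers and camera settings. Glass-plate cells can generate such lines unaided, at only some plate angles, so expect that one background frame could miss them here. If lines appear, try cleaning or a clear disc position, then repeat the blanks and one emulsion run. Persistent lines can be masked, at the cost of real signal in those sectors. Conclude that droplets stretch only if the blanks are clear and the line tracks shear reproducibly after cleaning and reloading.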